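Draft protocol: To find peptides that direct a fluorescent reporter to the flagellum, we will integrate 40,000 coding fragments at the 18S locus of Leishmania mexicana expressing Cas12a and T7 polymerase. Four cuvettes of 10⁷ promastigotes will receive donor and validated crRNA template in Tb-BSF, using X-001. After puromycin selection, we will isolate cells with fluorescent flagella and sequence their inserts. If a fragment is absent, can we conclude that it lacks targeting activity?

Comments: This reads absence at the end as failure in the test, which assumes that every candidate entered it. Where entry is a rare event, many candidates are never tested, and expanding the survivors cannot bring them back.

Even with cutting, these four cuvettes should produce only 20,000–29,000 transfectants. That is fewer than one per fragment, so about half the library or more will be missing by chance, and real targeting peptides would be scored as inactive.

Cas12a delivers one transfectant per 70–100 cells when paired with the Lonza Basic Parasite Nucleofector kit. For reasons not established, Tb-BSF gives about a twentieth of that with the same pulse. Revise as follows.

1. Plan four kit cuvettes for 100-fold coverage, adjusting the number after a limiting-dilution pilot.
2. For each, suspend 10⁸ washed cells in 100 µL of kit reagent.
3. Add 10 µg each of linearized donor and crRNA template in a combined 20 µL, and pulse once with X-001.
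4. Recover in 20–50 mL per cuvette, and select after six hours.
5. Sequence the unsorted pool against the plasmid library, and interpret negatives only for fragments well represented there.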